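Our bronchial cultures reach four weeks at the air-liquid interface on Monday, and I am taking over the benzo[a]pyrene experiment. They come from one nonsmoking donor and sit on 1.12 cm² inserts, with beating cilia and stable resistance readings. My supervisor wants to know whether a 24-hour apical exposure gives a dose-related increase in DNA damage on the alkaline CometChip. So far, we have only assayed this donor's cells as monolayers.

My biggest decision is how hard to block repair. Without hydroxyurea and AraC, the breaks made during adduct removal may close before I see them. With the monolayer amounts, 1 mM and 10 µM, these mature cultures would show extra damage in the vehicle group. I will plan on basal 0.25 mM and 2.5 µM throughout exposure.

That is one laboratory's starting value, and our donor may differ. Monday's inserts therefore go to a pilot at 1, 0.5, 0.25, 0.125 and 0 mM hydroxyurea, with AraC scaled in proportion.

For 0.57 µg/cm², each insert needs about 0.64 µg of benzo[a]pyrene, or 85 µL at 7.5 µg/mL. I will remove mucus first and match every inhibitor level with a control receiving buffered saline and 0.5% DMSO.

I am looking for a distinct response over controls near 20% median tail DNA, with no inhibitor effect on resistance or lactate dehydrogenase release. The main run can then span 0.04–1.14 µg/cm², with and without my chosen pair, using separate vehicle controls and watching the highest dose for toxicity.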